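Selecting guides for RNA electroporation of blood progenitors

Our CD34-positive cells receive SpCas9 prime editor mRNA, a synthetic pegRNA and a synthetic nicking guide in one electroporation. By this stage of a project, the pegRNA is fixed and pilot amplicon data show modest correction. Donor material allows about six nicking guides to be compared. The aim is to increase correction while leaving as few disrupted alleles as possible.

1. Search the corrected allele for both NGG and NAG PAMs on the strand opposite the pegRNA protospacer. SpCas9's weak NAG recognition can support a useful nick, and searching NGG alone often finds nothing overlapping the edit.

2. Give the first slots to guides whose 20-base protospacer is changed, or whose PAM is created, by correction. These PE3b guides act mostly after editing, so they need no minimum spacing. Guides that also recognize uncorrected DNA allow simultaneous nicks and indels, even with transient RNA delivery.

3. Prioritize new PAMs and changes within about ten bases of the PAM, because distant mismatches discriminate poorly. Break ties in favor of NGG. Turning NAG into NGG is only partly selective, since the original is already targetable.

4. Fill spare cuvettes with NGG guides nicking 40–100 bases away. Backups matter because experience with NAG guides is very limited.

5. Sequence replicates with untreated and pegRNA-only controls. Require a gain over the pegRNA alone, since inactivity also produces few indels. Select the best correction-to-indel ratio under your indel limit, or leave out the nick if nothing passes.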